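Dear Tomas,

Cells under strain can stop showing the very feature we know them by, and a count then omits those most affected. Consider mouse microglia that develop without Arp2/3, a regulator of the actin skeleton. They look activated, yet a subset carries much less CD11b, the surface protein normally used to collect them. The reason is unknown, but a selection rule drawn up on normal animals risks throwing them out.

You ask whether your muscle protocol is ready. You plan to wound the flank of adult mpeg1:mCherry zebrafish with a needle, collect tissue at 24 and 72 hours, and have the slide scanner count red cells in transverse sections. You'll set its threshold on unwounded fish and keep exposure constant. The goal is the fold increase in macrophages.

Your unwounded fish are like those normal mice, and your scanner threshold is like the CD11b cutoff. Neither calibration tells us how cells look once disturbed. If wound macrophages are dim, you'll understate the increase, and may misjudge which day has more. I'm claiming no shared mechanism, and for muscle this remains something to test.

There is good reason to test it. In adult zebrafish retina, mpeg1:mCherry labels essentially every control leukocyte, yet misses many apparent macrophages 24–72 hours after a destructive lesion. So add an L-plastin antibody, with a far-red secondary and DAPI, and count all stained cells with intact nuclei, regardless of mCherry. Compare the reporter-negative fractions in wounded and unwounded fish. At both times, stain neighbouring sections for Mpx and with H&E. Muscle wounds may hold far more neutrophils than retina does, so subtract their density, or report the result as total leukocytes.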